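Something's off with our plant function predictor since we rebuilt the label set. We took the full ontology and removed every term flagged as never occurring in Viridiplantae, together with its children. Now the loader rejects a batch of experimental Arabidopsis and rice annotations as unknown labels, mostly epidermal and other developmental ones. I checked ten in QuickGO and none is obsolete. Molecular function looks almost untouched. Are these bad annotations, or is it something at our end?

It's almost certainly at your end, and my best bet is the pruning itself. Some broad terms, such as epidermis development, were defined around animals and flagged as non-plant, yet curators use their descendants for real plant processes. Deleting whole branches loses these, even along is_a and part_of alone. Molecular function largely escapes because it is rarely tied to anatomy.

Take your ten terms, confirm they exist in the unpruned file, and print the path from each to the flagged term that removed it.

- If the path uses has_part or regulates, you also followed links that don't carry the constraint. Use go-basic.obo, explicitly keeping only is_a and part_of edges.
- Check the flag itself. You may have confused only_in_taxon with never_in_taxon, or applied a constraint on one plant subgroup to all Viridiplantae.
- If the term was missing before pruning, match your ontology and annotation releases and map secondary IDs to primary ones.

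Then rebuild upward. Collect experimentally supported terms from all Viridiplantae, excluding NOT annotations, and add plant-only terms and all ancestors. Use the constraints to flag conflicts for individual review. Keep real plant processes, remap or reject mistaken annotations, report conflicts to GO, and recompute the ancestors. Some animal ancestors will remain, which you can hide from outputs. Map any predictions outside the set to their most specific allowed ancestors.

Before retraining, make the build fail whenever it loses a term with experimental plant support without a recorded reason. Regenerate the propagated labels too, since the same traversal code may have affected them. Restoring labels doesn't guarantee better accuracy, so test on held-out experimental annotations.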